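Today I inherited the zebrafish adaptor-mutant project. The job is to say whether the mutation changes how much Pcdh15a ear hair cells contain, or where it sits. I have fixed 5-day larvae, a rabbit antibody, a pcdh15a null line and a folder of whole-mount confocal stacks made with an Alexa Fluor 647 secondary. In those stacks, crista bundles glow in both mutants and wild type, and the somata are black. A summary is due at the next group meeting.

A quick verdict of "no difference" would treat two undetectable somatic pools as equal. Poor transport could still supply the bundles, and I cannot see a decrease from a wild-type signal that is already black.

I therefore need detection suited to the somata. Following the primary, I will wash, postfix and reblock, then use biotinylated anti-rabbit at 1:250 overnight at 4°C. Next comes premixed avidin and biotinylated peroxidase, each at 1:100 without azide, for 25 minutes, followed by fluorescent tyramide at 1:50 for 20 minutes. I will wash between reagents and stop in cold Tris-saline-Tween.

Wild type goes first, so I can find a dilution and development time that lift the somata above background short of a plateau. Those conditions then stay fixed for all genotypes. I will believe the signal only if it falls in the nulls and when I omit the primary.

I cannot assume this works for Pcdh15a, so I will compare it with a parallel Alexa set, which also supplies my bundle scores. The nonlinear somatic signal gets no fold-change claims.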